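Slightly more Smad6 mRNA can turn a sea urchin embryo's partly expanded ciliary band into one covering its whole outer layer. I read that the lower dose blocks only BMP signals, while the higher also suppresses Nodal targets, probably because the pathways use related components.

My other reading concerns mirin, a nuclease inhibitor. If more reversed replication forks appear under it, people conclude that the nuclease had been eating them. Yet mirin also suppresses gaps left by a rival restart pathway, and possibly steers forks into reversal. In both examples, an unintended action pushes in the expected direction, so the inflated result looks right.

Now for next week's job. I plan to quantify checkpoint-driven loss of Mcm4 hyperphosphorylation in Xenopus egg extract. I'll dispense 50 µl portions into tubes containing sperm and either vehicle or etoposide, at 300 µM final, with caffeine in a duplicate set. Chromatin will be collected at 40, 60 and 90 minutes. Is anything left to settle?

I too would be attributing everything a reagent does to the action I want. My equivalent of Nodal, or of the rival pathway, is nuclear assembly. Etoposide waiting in the tube can catch topoisomerase II on decondensing chromatin, so nuclei stay small and recruit less Cdc7 kinase, even in caffeine. Normally Cdc7 overwhelms the checkpoint's phosphatase, so a large Mcm4 loss probably depends on both effects. Caffeine would reverse that loss, and I'd happily overestimate the checkpoint.

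Smad6 calls for titration, but my fix is a delay. I'll incubate sperm at 23 °C, confirm nuclei by microscopy, add etoposide at about 30 minutes and verify checkpoint activation. This may not hold in every lab, so I'll also test 0- and 15-minute additions, with and without 5 mM caffeine, timing all harvests from sperm addition. I'll record nuclear size and score Cdc7 and Mcm4 rescue separately. If only Mcm4 recovers, I'll report the Cdc7 loss as checkpoint-independent.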